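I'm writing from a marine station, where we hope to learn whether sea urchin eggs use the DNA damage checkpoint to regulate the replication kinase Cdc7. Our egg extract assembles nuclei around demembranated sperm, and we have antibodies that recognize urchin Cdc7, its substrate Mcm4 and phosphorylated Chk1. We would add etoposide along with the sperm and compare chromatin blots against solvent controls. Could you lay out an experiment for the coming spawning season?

Begin by finding out when the drug should go in. In Xenopus egg extract, 300 µM etoposide supplied with sperm stunts nuclei and decreases Cdc7 on chromatin, and the decrease persists under checkpoint inhibition. If urchin extract shares that behavior, your comparison would suggest checkpoint control of Cdc7 where there might be none. The frog results themselves vary by laboratory, so let your own material settle the schedule.

1. Use one extract pool and one sperm concentration. The frog conditions are 10 ng DNA/µl and 23 °C, but keep the conditions under which your nuclei normally assemble.
2. Add solvent or your intended etoposide dose either with the sperm or 30 minutes afterward. If your sperm take longer to decondense and form nuclei, include a later addition too.
3. Run every condition with and without 5 mM caffeine, which inhibits checkpoint kinases.
4. Collect samples at several identical times after sperm addition, so that you compare nuclei of equal age. Blot chromatin for Cdc7 and Mcm4.
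5. Follow phosphorylated Chk1 in parallel. It tells you whether late etoposide activates the checkpoint and whether caffeine suppresses it in urchin extract.
6. Measure nuclei at 90 minutes, and again later if the controls are still assembling.
7. Score Cdc7 binding and the phosphorylation shift of Mcm4 independently. In frog extract, caffeine rescues the shift while Cdc7 remains depleted, so one cannot stand in for the other.

If neither timing gives small nuclei or caffeine-resistant Cdc7 loss, follow your original plan. If both do, or late treatment produces no Chk1 signal, try the polymerase inhibitor aphidicolin or the restriction enzyme EcoRV and repeat these steps. If only the earliest addition causes trouble and the later one activates the checkpoint, use the later addition for the season.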